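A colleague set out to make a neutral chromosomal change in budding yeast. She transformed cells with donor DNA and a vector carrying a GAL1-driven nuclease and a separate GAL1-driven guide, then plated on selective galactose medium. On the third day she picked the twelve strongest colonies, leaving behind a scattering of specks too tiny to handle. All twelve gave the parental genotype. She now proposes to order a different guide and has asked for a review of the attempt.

Picking the strongest colonies is customary, on the reasoning that edited cells escape cutting and grow best, but with this vector it enriches for failures. Its two GAL1 promoters can recombine with each other. The likely product keeps the selectable marker and loses part of the editing machinery, so its host grows unhindered. Cells with the complete vector are held back by nuclease expression and break repair, however neutral the change. The specks were her better candidates, and the twelve negatives say little about the guide.

She should do the following before redesigning anything.

1. Confirm on the map that there are two GAL1 copies. Mixed colony sizes alone would not justify this advice.
2. Incubate the selective galactose plates at 30°C until day four or five. If they are crowded, repeat with fewer cells per plate so that competition does not set colony size.
3. Pick eight to twelve small, well-separated colonies, and write down their sizes before restreaking. This is the change that matters most.
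4. Genotype them by PCR using primers beyond the donor arms, and sequence only unambiguous positives. Being small does not prove that a colony is edited.
5. Use the edited fraction, p, to plan any further picking. For a 95% chance of at least one positive, screen n = ln(0.05)/ln(1 − p), rounded up. A fraction of 0.25 calls for eleven.
6. Cure verified clones of the vector and grow them beside the parent. Any that remain slow may be petite, or the change may be harmful after all.

Her twelve large colonies already provide a comparison group, which will indicate how much size matters for this construct. If she adds a control without donor, she should not take large colonies there as proof of an inactive guide, because recombined plasmids can produce those too.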